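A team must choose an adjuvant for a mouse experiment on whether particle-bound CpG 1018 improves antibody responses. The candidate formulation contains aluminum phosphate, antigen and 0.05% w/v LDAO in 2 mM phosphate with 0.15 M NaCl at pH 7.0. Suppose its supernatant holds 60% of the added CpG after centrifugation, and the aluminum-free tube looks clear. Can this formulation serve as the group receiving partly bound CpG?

Question 1. Would the mice be receiving 40% of their CpG in adsorbed form?

That doesn't follow. At 0.05%, LDAO pulls CpG 1018 out of this buffer without aluminum, even though no precipitate is visible. Some real adsorption is possible, but depletion cannot separate the two, so an antibody difference could be wrongly credited to binding.

Question 2. What should be measured before the groups are assigned?

Because the effect differs among laboratories, the team should incubate and centrifuge replicate aluminum-free CpG tubes in its own buffer, with and without LDAO, and read the supernatants at 260 nm against matched blanks. A decrease with LDAO exceeding replicate variation means the assay is affected. The ordinary control hides this because it contains detergent too.

Question 3. How should the team proceed?

It should total the LDAO from all stocks, lower it as far as antigen solubility permits, and confirm CpG recovery with antigen but without aluminum. It should then remeasure binding and assign the groups from that result.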